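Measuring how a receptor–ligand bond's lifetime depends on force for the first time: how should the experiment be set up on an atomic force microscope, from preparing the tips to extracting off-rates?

Use force clamp measurements with a sparse ligand on a flexible PEG tether. Choose soft silicon nitride cantilevers, around 10 to 30 pN/nm. Clean them with UV ozone, aminosilanise, and attach NHS-PEG-maleimide of about 3 to 5 kDa, diluted roughly tenfold with methoxy-PEG-NHS. Couple the ligand through a single cysteine near pH 7, then quench. Attach the receptor to glass similarly, and keep both wet.

Let the instrument settle in buffer for an hour, then calibrate deflection on bare glass and stiffness from thermal noise. Touch at about 100 pN for 50 to 200 ms, adjusting density until roughly one contact in ten binds. Confirm specificity with soluble competitor and a receptor-free surface.

Run constant-speed pulls first to find typical rupture forces. Then clamp at five or six interleaved forces up to that range, collecting at least 100 events each across three tips. Keep single-step ruptures with the expected tether length, and measure force against the baseline after rupture.

Fit lifetimes by maximum likelihood, accounting for dead time and bonds that outlast the hold. For a single exponential, the off-rate is the inverse lifetime. Plot its natural logarithm against force: for a Bell slip bond, the slope is the barrier distance divided by kT, and the intercept gives the unloaded rate. A falling off-rate suggests a catch bond. If lifetimes are too short to clamp, vary the loading rate and convert the rupture distributions with the Dudko-Hummer-Szabo method. Both approaches assume the off-rate at a given force is independent of how quickly that force was reached, which you can check by comparing rates from slow pulls and clamps where their forces overlap.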